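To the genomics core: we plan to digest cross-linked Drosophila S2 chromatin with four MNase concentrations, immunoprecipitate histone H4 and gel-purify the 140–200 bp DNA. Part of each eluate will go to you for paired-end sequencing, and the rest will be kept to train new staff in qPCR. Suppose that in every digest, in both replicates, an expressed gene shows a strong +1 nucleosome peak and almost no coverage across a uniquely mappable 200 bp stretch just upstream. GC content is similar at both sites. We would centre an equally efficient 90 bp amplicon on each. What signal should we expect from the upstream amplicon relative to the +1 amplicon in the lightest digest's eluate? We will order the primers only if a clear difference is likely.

The sequencing and the qPCR will draw on the same eluate, which I take to be the gel-purified 140–200 bp DNA. The question is therefore whether that tube could hold many upstream templates that sequencing failed to show.

Digestion strength could matter at a promoter. Very light digestion can preserve a fragile nucleosome that heavier digestion destroys, and very heavy digestion can erode even the +1 nucleosome. Here, however, the upstream stretch is nearly empty and the +1 peak is strong at all four concentrations, including the lightest. An even gentler digest might behave differently, but that would not change what is in this sample.

A light digest also leaves long fragments that span the promoter and precipitate through neighbouring nucleosomes. These could give substantial upstream signal before size selection, but the gel should remove nearly all of them. Short fragments protected by other proteins should be removed too, and anything under 90 bp cannot support the amplicon.

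A false gap in the sequencing seems unlikely, since the stretch maps uniquely, GC content is similar and both replicates agree. The centred amplicon lies 55 bp inside each edge of the gap, and a template must span it completely, so fragments intruding from flanking nucleosomes should rarely count. Most fragments from a positioned +1 nucleosome should contain their whole amplicon. With equal efficiencies, the qPCR ratio should roughly follow the ratio of spanning fragments in the reads.

I expect the upstream amplicon to give much less signal than the +1 amplicon, probably a tenth or less, which means appearing at least three or four cycles later. I would order the primers, make sure the training aliquot is taken after gel purification, and include a no-template control so that primer dimers are not read as upstream product. I am highly confident of a clear difference, though its exact size will depend on the background in the eluate.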